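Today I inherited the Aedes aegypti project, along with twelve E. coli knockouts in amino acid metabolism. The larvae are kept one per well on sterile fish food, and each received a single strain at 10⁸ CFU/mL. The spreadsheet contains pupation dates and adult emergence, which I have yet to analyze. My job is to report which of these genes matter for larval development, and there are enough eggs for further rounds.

Each emergence record comes from a larva that ate two kinds of bacteria: those grown in broth and pipetted in, and those grown on fish food. At 10⁸, the first kind probably supplies enough nutrients to cover for a missing pathway. Even a large defect could leave no trace in this spreadsheet.

So I must rerun all twelve near 10³ CFU/mL, with equal rations and 10⁸ as the rescue arm. I will dilute washed cells to 10⁵ CFU/mL, include 100 µL per 10 mL, and plate to check. Support for that exact dose is slim, so I will first try wild type at 10³, 10⁴, 10⁶ and 10⁸ beside axenic wells, keeping the lowest dependable dose.

Could a mutant simply grow badly? Counts from water over time and washed larvae, including fourth instars, will tell me. If development suffers with low counts, I try intermediate doses. If counts are normal, I suspect metabolism and complement the gene. Adulthood goes into a binomial mixed model, with experiment and any shared flask as random effects.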